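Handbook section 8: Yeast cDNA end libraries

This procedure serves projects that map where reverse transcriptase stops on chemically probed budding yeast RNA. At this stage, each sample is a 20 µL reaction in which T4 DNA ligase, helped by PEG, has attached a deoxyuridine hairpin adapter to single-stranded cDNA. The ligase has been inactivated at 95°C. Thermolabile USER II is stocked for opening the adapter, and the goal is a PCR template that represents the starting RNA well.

The product is still sitting in heated ligation mixture, where USER II leaves roughly nine-tenths of it closed. The reason is unknown, and efficient cutting of free adapter in ligation buffer does not predict it.

1. Confirm that the adapter's dU lies in the stem, because loop positions cleave less well.
2. Cool the reaction and make it up to 50 µL with water for loading.
3. **Purify now, even if the sample is scarce.** Use a silica column that holds short single strands, eluting with 16 µL water. Losing around a tenth buys several times more amplifiable template.
4. Supply fresh buffer and enzyme with 2 µL each of 10× CutSmart and USER II (1 U/µL). Hold at 37°C for 15 minutes, which should open most hairpins.
5. Repeat the column to remove short adapter pieces that could form dimers with primers.
6. Titrate PCR cycles, since more template overamplifies sooner.

Recovery is poorly established for trace samples, so measure it with a product-sized oligonucleotide at your working amount.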